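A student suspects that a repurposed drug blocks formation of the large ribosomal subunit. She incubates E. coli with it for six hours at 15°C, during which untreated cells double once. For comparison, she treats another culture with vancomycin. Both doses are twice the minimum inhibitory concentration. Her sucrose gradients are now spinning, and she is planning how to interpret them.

**What should she expect from vancomycin?**
She should expect 30S, 50S and 70S peaks, and probably another near 40S, tentatively attributed to lysis. This rests on little evidence, so she should check against untreated cells.

**Would a 40S peak prove her hypothesis?**
No. Large-subunit precursors sediment there, but so can material produced by a drug that never targets ribosomes.

**What would identify a precursor?**
It should appear within minutes when RNA is labeled at dosing, contain immature rRNA and assembly factors, and deliver its label to mature ribosomes during a drug-free chase.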